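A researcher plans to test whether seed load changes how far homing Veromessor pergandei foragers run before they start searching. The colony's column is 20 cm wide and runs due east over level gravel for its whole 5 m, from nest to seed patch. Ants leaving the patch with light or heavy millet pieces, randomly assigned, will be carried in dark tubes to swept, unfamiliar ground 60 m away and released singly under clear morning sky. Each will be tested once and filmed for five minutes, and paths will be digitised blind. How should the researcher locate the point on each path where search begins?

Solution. A displaced ant guided by path integration usually runs fairly straight along its home bearing, then turns and begins looping. The first sustained turn is the customary marker of search, and it works provided nothing else would produce such a turn.

For Veromessor pergandei, the strongest alternative comes from the structure of its foraging trips. Workers commonly follow a column and then fan out, returning first to the column's end and then towards the nest. A change between those legs could be scored wrongly as searching. Here the column runs straight all the way to the patch where ants are collected, so there is no angled second leg. Its 20 cm width over 5 m allows only about two degrees of variation, and home is effectively due west for everyone.

Missing trail odour might make these column followers abandon their run early. That argues against assuming search starts at 5 m, but leaves a rule based on turning intact, and both load groups face the same bare ground. Familiar landmarks are unlikely to pull them aside 60 m away, while the clear morning sky supplies a good compass after the dark transfer.

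Load itself could affect the measurement, because a heavy piece may slow an ant or make it wobble. A rule based on speed or momentary heading would then report earlier search. Requiring a large turn maintained over a set walking distance avoids this. Five minutes should also be sufficient, since even two centimetres per second covers the full homeward distance.

The researcher should therefore resample each path at equal distances and mark the first point, after the ant has set off, where it turns at least 90 degrees from its established heading and does not resume that heading within about 50 cm of walking. Apply the same thresholds to every blinded track and compare straight-line distances from release. This conventional rule is very likely to serve well here.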